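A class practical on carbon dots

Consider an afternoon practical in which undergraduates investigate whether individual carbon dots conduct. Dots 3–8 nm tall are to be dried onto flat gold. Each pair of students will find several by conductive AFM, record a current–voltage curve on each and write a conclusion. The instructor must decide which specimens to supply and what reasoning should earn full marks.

Students will tend to reason that a 6 nm dot is too thick to tunnel through, so any current must belong to the dot. On some instruments, however, insulating particles also give current until the tip is about 20 nm clear of the gold. If that current arises by leakage from tip to substrate, it bypasses the dot altogether. Laboratories obtain different limits, some low enough for carbon dots, so the teaching instrument must itself be tested.

Supply silica and gold particles spanning roughly 3–40 nm, on the same substrate as the dots. Students should keep one tip and force, and open and close the session on bare gold to confirm that the tip conducts. For each curve, they record the contact height above the substrate and calculate the slope near zero bias. The class then pools its points on one graph of slope against height.

Dots can be judged only where silica has fallen to the noise and gold still conducts well. Award full marks for a verdict confined to that region, or for answering "inconclusive" when every dot lies beneath it.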